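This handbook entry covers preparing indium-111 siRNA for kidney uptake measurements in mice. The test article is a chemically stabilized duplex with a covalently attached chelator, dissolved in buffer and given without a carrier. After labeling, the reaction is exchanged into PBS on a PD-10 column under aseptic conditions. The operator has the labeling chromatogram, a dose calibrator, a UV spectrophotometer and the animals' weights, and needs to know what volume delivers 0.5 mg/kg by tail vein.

Desalting into PBS calls for extra care when siRNA is held in nanoparticles by attraction to a polycation. Those complexes can leave the column as micron-sized aggregates, so they are passed through a 0.22 µm PVDF filter and dosed from the filtrate. This duplex has no carrier. It is a dissolved molecule with no assembled particles to clump, so calculate the dose from the column pool as usual.

1. Equilibrate the column with about 25 mL of sterile PBS. This replaces the storage solution with a buffer suitable for injection.
2. Load the reaction and elute with PBS, collecting fractions of about 0.2 mL. Small fractions help separate the early duplex peak from the salts and unbound metal that follow.
3. Measure activity and absorbance at 260 nm in each fraction. Pool the richest tubes where the two peaks coincide, because these contain the labeled RNA.
4. Check the pool by thin-layer chromatography against the lab's purity limit. Unbound indium has its own distribution and would distort the kidney measurement.
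5. Measure the pool's RNA concentration and activity per milliliter. The column dilutes the sample, so the starting concentration no longer applies.
6. Calculate volume as dose per kilogram × body mass ÷ pool concentration. For a 0.025 kg mouse and a pool at 0.1 mg/mL, this is 0.125 mL. Confirm that the volume is permitted and contains enough activity to count.
7. Follow the normal sterility procedure, inject, and measure the activity left in the syringe. Subtracting this residue, with decay correction, gives the amount actually delivered.

No aggregate removal step or particle sizing rehearsal is needed for this preparation. Revisit that decision if the duplex is later formulated with a polycation.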